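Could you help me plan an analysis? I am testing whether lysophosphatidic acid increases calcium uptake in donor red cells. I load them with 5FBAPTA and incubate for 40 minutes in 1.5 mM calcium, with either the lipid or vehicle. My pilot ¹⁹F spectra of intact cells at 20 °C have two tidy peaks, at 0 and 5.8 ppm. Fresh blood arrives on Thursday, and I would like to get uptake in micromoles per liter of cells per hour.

A flux taken straight from those two peaks would probably be too low. About a third of the chelated calcium can sit in a further species, apparently the calcium complex bound to hemoglobin, whose signal is smeared into the baseline at 20 °C. If your visible areas were 80 free and 20 bound, another 10 or so could be hidden, making the bound fraction 27% instead of 20%.

Here is what I would do on Thursday. Steps 4 and 6 are the ones that recover the missing calcium.

1. Gas the cells with carbon monoxide in a fume hood to make the hemoglobin diamagnetic. Load about 4 mmol of ester per liter of cells for 100 minutes at 37 °C.
2. Set aside a starting sample, then run your lipid and vehicle incubations.
3. Wash everything in calcium-free saline. Escaped chelator interferes near 5.5 ppm, and leftover medium would supply calcium once the cells break. Freeze and thaw to lyse them, which can double your signal-to-noise ratio.
4. **Collect relaxed spectra at 37 °C and fit three components:** F at 0 ppm, B at 5.8 ppm and the broad P near 7.3 ppm. Do not let automatic baseline correction erase P.
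5. Spike each lysate with a known quantity of 5FBAPTA potassium salt to find C, the original chelator content in micromoles per liter of cells.
6. **Put all of P with the bound pool**, using f = (B + P)/(F + B + P).
7. Subtract the starting f × C from the final value, divide by two thirds of an hour, and compare lipid with vehicle.

The identity and usual size of P rest on limited evidence, so please don't just rescale your pilot. Verify that an ionophore enlarges P and that the three areas account for what you loaded. Describe your answer as net uptake, since calcium pumped back out is not counted.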